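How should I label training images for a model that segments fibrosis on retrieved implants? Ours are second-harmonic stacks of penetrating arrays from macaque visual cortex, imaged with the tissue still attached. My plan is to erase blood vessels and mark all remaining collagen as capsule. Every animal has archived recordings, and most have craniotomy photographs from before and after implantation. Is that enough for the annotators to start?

That rule could teach your model to call normal pia a capsule. Pia is collagenous and may be stripped off during retrieval, sometimes covering much of an array. Erasing vessels leaves the membrane mislabelled and discards your means of recognising it.

Have annotators trace the vessels while looking toward the tips. Locate the grid using the photograph with the implant in place, transfer it to the earlier photograph, and add a mirror image of the traces. Where vessel courses coincide, assign a pial label. There is little evidence on reliability, so verify that nudged or rotated traces agree less well.

Next, consult those electrodes' recordings. Large spikes continuing into late sessions suggest that the tips were in cortex and the pia moved over them on retrieval. Without good spikes, you cannot exclude failed entry or a lifted array.

Reserve "probably fibrotic" for highly cellular collagen spreading from the base along the shanks without obvious vessels. It can occur alongside pia. Where photographs or visible vessels are missing, mark the origin as undetermined and withhold those images from fibrosis training.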